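A screen built around one form of its target can declare other forms absent. Microbiologists cleaning up groundwater DNA surveys often delete organisms named on contaminant lists. Those lists come mainly from bacterial work, so contaminating archaea, a separate branch of life, go unflagged and pass as residents. The all-clear covers only what the screen recognises.

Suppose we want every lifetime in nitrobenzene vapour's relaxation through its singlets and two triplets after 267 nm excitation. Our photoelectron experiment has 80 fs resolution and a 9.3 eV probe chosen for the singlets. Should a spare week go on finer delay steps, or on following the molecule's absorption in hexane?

Here too, a detector suited to one group must vouch for another, which it may overlook. The probe is the list, and the triplets are the archaea. Ionization tends to remove the excited electron and leave its original vacancy, so a state with a deep vacancy needs extra energy. This is probably why a step lasting picoseconds can vanish, making relaxation seem too fast.

Choose absorption, because a missing step may be slow but invisible, however finely you sample. Calculate whether the probe reaches the ion state that each excited state leads to, especially for triplets with no low-lying singlet counterpart. Then record transient absorption with the same 267 nm pump, looking over several picoseconds for one band falling as another rises. Report those lifetimes as solution values.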